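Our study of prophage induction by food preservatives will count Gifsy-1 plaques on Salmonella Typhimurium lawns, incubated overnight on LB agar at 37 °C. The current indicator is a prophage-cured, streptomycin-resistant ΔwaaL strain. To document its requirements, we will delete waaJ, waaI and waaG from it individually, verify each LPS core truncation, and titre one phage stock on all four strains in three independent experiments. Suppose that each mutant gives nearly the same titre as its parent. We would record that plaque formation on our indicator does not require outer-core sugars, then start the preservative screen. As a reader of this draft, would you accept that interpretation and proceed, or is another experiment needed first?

A phage leaves one stock, passes through dilutions and meets one of four lawns. Using the same stock makes the input comparable, and three independent experiments should expose dilution errors large enough to matter. Particles that never adsorb go uncounted, but that loss is exactly what a lower titre on a mutant would reveal.

The surface it meets already lacks O antigen, because the parent is ΔwaaL. Deleting waaJ, waaI and waaG shortens the core progressively, with waaG removing even the first outer-core glucose. I therefore needn't worry that single deletions leave some redundant outer-core sugar available. An incomplete truncation could mislead me, but each is being verified. Equal titres would also make biological sense for a phage using an outer-membrane protein such as OmpC.

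After contact, the phage has all night to adsorb, multiply and spread, with no wash to remove slow binders. Slower adsorption or a smaller burst could thus hide behind an unchanged count. That would undermine a claim about infection kinetics, but the draft claims only that plaques form. The waaG mutant may have a leakier envelope and altered porin levels, yet fragility alone would hardly produce discrete plaques at the parental titre. Nor could a few contaminating parental cells support clearing in an otherwise resistant lawn.

Finally, I consider where the conclusion gets used. It is confined to this indicator, so the behaviour of smooth Salmonella is beside the point. The screen will use the unchanged parent, and none of its counts depends on a finer account of receptor binding.

I would accept the interpretation and start the preservative screen. Given verified truncations and near-parental titres, I am confident that Gifsy-1 plaque formation on this indicator does not require outer-core sugars. No further experiment is needed first.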